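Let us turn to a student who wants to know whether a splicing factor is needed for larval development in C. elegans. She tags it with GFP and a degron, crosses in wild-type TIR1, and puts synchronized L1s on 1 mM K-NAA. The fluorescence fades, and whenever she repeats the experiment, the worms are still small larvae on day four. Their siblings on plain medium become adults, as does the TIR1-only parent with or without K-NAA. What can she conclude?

A hasty result from one auxin can label a necessary protein as dispensable. Worms that grow up on K-NAA may arrest on IAA, and watching the GFP fade will not tell you which compound gives the stronger phenotype. So when animals develop normally, or show only a weak defect, you test each auxin separately at 4 mM, with matched controls, before believing the negative.

But look at what her worms did. They stopped growing, and they did so every time. She has no negative to doubt.

We therefore read her experiment in the ordinary way. The untreated siblings matured, so the tag alone does not block development. The TIR1-only parent matured on K-NAA, so toxicity does not explain the result. She waited until day four, which separates arrest from a simple delay.

Could an IAA plate change the answer? Even normal growth there would not cancel a reproducible arrest with healthy controls. She should report that the splicing factor is required for larval development, giving the auxin, the dose, the percentage arrested and their stage.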